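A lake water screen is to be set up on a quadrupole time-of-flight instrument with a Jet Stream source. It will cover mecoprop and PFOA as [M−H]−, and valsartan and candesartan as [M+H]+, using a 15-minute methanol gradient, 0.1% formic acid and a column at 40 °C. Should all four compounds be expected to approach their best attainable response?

One eluent is serving several chemical classes. An additive's cost in signal need not be shared evenly, so satisfactory performance for one class cannot vouch for another. In this screen, the two sartans are the likely losers, and their weak peaks could be mistaken for a limitation of the mass analyzer.

That expectation is empirical, with no established mechanism. On a Jet Stream triple quadrupole, exchanging formic acid for 1 mM ammonium fluoride can strengthen most protonated sartans about tenfold, while phenoxy and perfluorinated acids in negative mode alter by only 20–40%. On this instrument, a similar pattern is a suspicion to be checked.

Inject replicate standards with both additives, at a concentration leaving more than tenfold room in the linear range. Flush between additives, allow for retention shifts, and divide each mean fluoride area by its formic acid counterpart. If the sartans gain strongly in both area and signal-to-noise ratio, let them decide the matter and use fluoride for the whole screen.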